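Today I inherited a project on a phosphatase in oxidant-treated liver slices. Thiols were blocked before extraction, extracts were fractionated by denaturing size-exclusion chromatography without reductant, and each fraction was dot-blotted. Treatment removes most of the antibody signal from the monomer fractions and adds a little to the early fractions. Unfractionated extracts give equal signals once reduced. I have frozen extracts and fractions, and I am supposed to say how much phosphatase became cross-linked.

Calling the lost monomer signal cross-linked protein could turn a minority into a majority. The monomer fractions may still hold most of the phosphatase, oxidized so that the antibody overlooks it. Dividing early signal by total signal would omit that pool too, and reducing the whole extract erases the size information.

I need reduction to come after separation. As a first look, I can reduce aliquots of each fraction and see whether signal returns at the monomer position. That check matters, as this kind of masking has been inferred from only one protein.

For the estimate, I will run the blocked extracts on a diagonal gel. That means running non-reducing lanes, cutting them out, and heating them at 65 °C for 15 minutes in DTT, starting at 500 mM and confirming that recovery levels off. I then rerun them sideways under reducing conditions and blot. The cross-linked share is roughly C/(C + D), where D is monomer on the diagonal and C is all monomer released from larger species. I will avoid saturated exposures and note that very large complexes may be missed.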